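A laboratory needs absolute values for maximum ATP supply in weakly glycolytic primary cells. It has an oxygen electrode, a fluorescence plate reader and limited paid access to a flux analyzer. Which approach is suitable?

Use the oxygen electrode for oxidative ATP supply and a fluorescent enzymatic lactate assay for glycolytic supply. In weakly glycolytic cells, much of the acidification seen by a flux analyzer comes from respiratory CO₂, so measuring lactate directly avoids a large correction to a small signal.

Calibrate the electrode at 37 °C with air-saturated medium and a dithionite zero. Start with roughly 1 to 5 million cells per mL in medium containing glucose, glutamine and pyruvate. Record basal respiration, add oligomycin (about 1 µM), titrate FCCP in 0.25 to 0.5 µM steps to the peak, and finish with rotenone and antimycin A (1 µM each). Check the peak once without oligomycin, which can depress it.

Subtract the oligomycin-resistant rate from the peak, then multiply by about 5 ATP per O₂, assuming a P/O ratio near 2.5. Treat this as an upper estimate, because FCCP bypasses ATP synthase. ADP-stimulated respiration in permeabilized cells will show whether phosphorylation sets a lower ceiling.

For glycolysis, treat parallel cells with rotenone, antimycin and monensin (titrated around 10 to 20 µM) in serum-free medium with 10 mM glucose and no phenol red. Sample at 0, 15, 30 and 60 minutes, with standards in the same medium, and use the linear part of the curve. Count one ATP per lactate from glucose, or 1.5 from glycogen.

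Report both components in pmol ATP per minute per million viable cells, from at least three independent preparations. Their sum is a theoretical maximum, since the two are measured under different conditions. Count cells carefully, as any error passes straight into the absolute values.

The flux analyzer becomes the better choice if cells are scarce or need to stay attached. In that case, optimize the lactate assay in house, spend the paid sessions on respiration, and apply the same calculation.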